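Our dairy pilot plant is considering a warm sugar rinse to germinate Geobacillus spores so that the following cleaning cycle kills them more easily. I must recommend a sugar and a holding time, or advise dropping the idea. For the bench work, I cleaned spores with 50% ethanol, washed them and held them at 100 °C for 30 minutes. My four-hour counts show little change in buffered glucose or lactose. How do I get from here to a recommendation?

Most people would first extend the time course or add more sugar, then abandon the rinse if nothing happened. That would base the decision on spores whose preparation probably suppressed their response. Ethanol and heat each activate Geobacillus, but ethanol followed by that heating leaves about 5% germination at most, regardless of washing in between. Repeat the measurement with one activation.

1. Grow three independent spore crops for four days at 55 °C. Harvesting after a day or two, or being 5 °C off, can remove the response. Waiting a week can cost you the lactose response.

2. Wash with water and divide each crop into four. Leave one part untreated. Give the second 50% ethanol for one hour at 25 °C and four water washes. Give the third 100 °C for 30 minutes, then ice. Put the fourth through your old procedure. The evidence comes from a narrow set of strains, and this checks yours.

3. Incubate every part at 55 °C in buffer alone and with 100 mM glucose. Run lactose alongside, though glucose usually does better.

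4. Examine 100–150 spores by phase contrast at zero and four hours. Take p as the dark or grey fraction of n spores, with standard error √[p(1−p)/n]. Mark values under about 5% as below quantification.

5. If nothing responds, plate on rich agar to check viability. Spores that ignore sugar may still be alive.

6. If a single treatment works, use it for a detailed time course, and take your candidate holding time from where germination levels off.

Finally, test that candidate under plant conditions before recommending it. Spores on equipment will not have received your laboratory activation, so the untreated portion matters too. Results in buffer also do not establish what happens in milk residues.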